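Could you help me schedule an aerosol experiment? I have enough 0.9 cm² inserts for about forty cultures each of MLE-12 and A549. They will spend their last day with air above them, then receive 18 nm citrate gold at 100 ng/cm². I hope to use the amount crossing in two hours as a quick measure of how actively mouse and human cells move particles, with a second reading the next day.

Reserve about ten inserts per line for measuring surface liquid, because your quick readout may reflect that as much as cell activity. Expect roughly 70 µm on MLE-12 and under 10 µm on A549, depending partly, perhaps, on how you grow them. MLE-12 passes much less gold early and catches up by 24 hours. Its deeper layer is the leading explanation, since it dilutes particles and lengthens their journey, but slow uptake remains possible.

Just before dosing, pipette off the liquid from the spares. On your inserts, 0.9 µL corresponds to 10 µm, and smaller volumes give only an upper limit.

If the depths agree, look elsewhere for the cause of any lag. If they differ, bring half your remaining A549 cultures up to the MLE-12 depth. Expose all three groups together and compare them at two hours.

Should the added liquid make no difference, examine the cells, their secretions and the insert coating. Should it slow A549, try depth-matched cultures, and adopt this still unvalidated approach only after confirming that the lines converge.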